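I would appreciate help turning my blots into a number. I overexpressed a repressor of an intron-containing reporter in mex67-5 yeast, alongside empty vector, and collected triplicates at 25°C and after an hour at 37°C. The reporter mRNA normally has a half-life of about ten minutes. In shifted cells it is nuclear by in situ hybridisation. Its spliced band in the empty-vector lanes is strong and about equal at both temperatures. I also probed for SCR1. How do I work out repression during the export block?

You can use the ordinary comparison with empty vector on the blots you already have.

Export arrest causes trouble when the nuclear exosome clears the retained target. The control then loses its mature mRNA too, and a regulator has little left to lower. In that situation you would use mex67-5 rrp6Δ and harvest while the control was still plentiful. Your empty-vector band stays strong after the shift, so that depletion is absent and the deletion is unnecessary.

Here is the full analysis.

1. Use unsaturated exposures, and confirm with an RNA dilution series that the reporter and SCR1 signals are proportional to loading.

2. Subtract local background from the spliced, unspliced and SCR1 bands in each lane.

3. Divide spliced signal by SCR1 signal and call the result S. Normalise the unspliced band separately. The ratio between the two forms cannot by itself measure splicing, because both are subject to decay.

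4. Estimate how much old cytoplasmic message remains using 2^(−t/h), where t is time and h is half-life. Sixty minutes is six half-lives, leaving about 2% if the decay rate is similar at 37°C. Together with your images, this indicates that the strong band mainly represents retained RNA.

5. Calculate repression as 1 − S(repressor)/S(empty vector) from the shifted samples. Report the mean and the spread across your three replicates.

6. Do the same for the 25°C samples and show the two estimates together, since a constitutive repressor was already working before you blocked export.

If the repressor lanes are lower, read that as repression. If they match the control within a narrow margin, that is informative too, because you had enough signal to see a drop.

Evidence on the loss of retained RNA is thin and varies among labs, so check the shifted empty-vector lane again whenever you change reporter or harvest time.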